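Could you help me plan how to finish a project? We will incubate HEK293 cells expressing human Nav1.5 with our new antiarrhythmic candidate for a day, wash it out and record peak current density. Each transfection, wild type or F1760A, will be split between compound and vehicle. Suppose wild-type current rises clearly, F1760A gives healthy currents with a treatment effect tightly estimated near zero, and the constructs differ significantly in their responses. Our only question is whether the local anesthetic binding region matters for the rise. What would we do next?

With that outcome, you could write it up using the two constructs you have.

A lone F1760A mutant causes trouble when it keeps responding. After a day of mexiletine and washout, for example, F1760A current still rises while that of nearby Y1767A does not, so anyone who dismissed the region on F1760A alone would miss a real dependence. In your case F1760A would have lost the response. One residue that matters is enough to answer your question, and no result from Y1767A could undo that.

Finish the analysis in the usual way. Compare compound with vehicle across the full current–voltage curves, nest cells within transfections, and report the construct-by-treatment interaction with its confidence interval. Show the wild-type response beside the mutant's, since it establishes that the preparation works.

Keep the claim to dependence. The mutation might disturb binding, or it might change folding, trafficking or gating so that current cannot rise, and these recordings cannot tell you which. Report that the enhancement depends on F1760, and therefore that the region matters.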